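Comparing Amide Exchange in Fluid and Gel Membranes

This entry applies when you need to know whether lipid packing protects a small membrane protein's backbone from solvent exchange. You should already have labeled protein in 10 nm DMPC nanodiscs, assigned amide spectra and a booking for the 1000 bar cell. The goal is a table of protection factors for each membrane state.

People usually take pressures from DMPC's phase diagram, which can leave the "gel" sample fluid.

1. Add 600–650 bar to the protein-free midpoint, because one protein can effectively lower the melting temperature by 10 °C.
2. Start near 25 °C, so that gelation falls within reach at around 600 bar.
3. Bracket the measured inflection in your loaded discs' acyl-chain signal, because the suggested offset may not transfer between proteins.
4. Label the high-pressure column "outer lipids gelled," because simulations leave the two closest shells mostly disordered.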